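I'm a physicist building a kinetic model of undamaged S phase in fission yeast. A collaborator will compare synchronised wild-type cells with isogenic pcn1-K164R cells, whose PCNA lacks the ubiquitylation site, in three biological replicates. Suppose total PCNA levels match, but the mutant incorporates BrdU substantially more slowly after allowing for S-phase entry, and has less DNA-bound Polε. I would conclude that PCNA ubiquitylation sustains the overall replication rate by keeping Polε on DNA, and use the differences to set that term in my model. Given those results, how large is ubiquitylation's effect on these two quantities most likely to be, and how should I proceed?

The inference requires K164R to do nothing except remove ubiquitylation. Matching total PCNA rules out a simple shortage of clamp, and allowing for S-phase entry removes the main timing artefact. BrdU and synchronisation can stress cells, but both strains receive them, so at modest label doses they are less likely to explain a large gap.

The substitution itself is harder to dismiss. Lysine 164 is also a conserved SUMO attachment site, and replacing it alters the surface of all three subunits of every clamp, whether or not they would have been modified. Arginine preserves the charge, but need not preserve loading, retention or partner binding. Equal abundance tests none of these, and three replicates would faithfully reproduce any such defect.

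The Polε result adds to that suspicion. Polε is held at the fork largely by the CMG helicase and binds PCNA comparatively weakly, whereas Polδ depends strongly on the clamp. Ubiquitin on PCNA would therefore more naturally affect lagging-strand synthesis and gap filling. Less bound Polε could simply reflect fewer active forks, which would also lower BrdU incorporation without changing polymerase residence time.

Separating these explanations means removing the modification while keeping the lysine. Deleting rhp18, which encodes the responsible ligase, does that. Any additional defect from K164R in that background cannot be due to losing Rhp18-dependent ubiquitylation.

Ubiquitylation's effect is thus probably smaller than both measured differences, with a modest contribution to replication rate and little or none to Polε binding, though results on this differ between labs. That direction is moderately secure, but these data cannot supply a number. Leave the Polε retention term at zero for now, and have the collaborator repeat both measurements with rhp18Δ and the double mutant alongside. Fit the ubiquitylation term only to the defect that rhp18Δ and K164R share.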